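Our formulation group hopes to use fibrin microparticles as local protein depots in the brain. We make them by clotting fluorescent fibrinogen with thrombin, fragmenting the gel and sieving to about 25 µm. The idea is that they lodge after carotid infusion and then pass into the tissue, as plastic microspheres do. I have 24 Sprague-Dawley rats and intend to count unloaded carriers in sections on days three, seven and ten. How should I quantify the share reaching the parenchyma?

First find out whether the carriers survive the first day. They are effectively small fibrin clots, which in rats can become undetectable in vessels and tissue alike within 24 hours. Plastic spheres take around a week for half to be leaving or outside, and they can do so because they do not degrade. The persistence of fibrin for days in mice is no assurance either. All three of your dates could yield blank sections.

Use part of the cohort for a pilot, taking brains immediately and after 1, 3, 6 and 24 hours. Those intervals are a reasonable guess, since little evidence exists and preparation may affect lifetime. The first brains will tell you whether carriers lodge and whether their fluorescence withstands histology.

Spike each infusion with a known number of polystyrene spheres of another color. Use them sparingly, as they obstruct vessels and cause barrier leakage. Carotid injections sometimes fail, so remove any rat with few or no spheres from the analysis.

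Count carriers and spheres in the same sections. Divide carriers per sphere at each time by carriers per sphere immediately after infusion. That gives the approximate fraction left, with an upward bias if carriers fragment. Assign the remaining rats to times when there are enough to score.

For position, inject lectin intravenously before collection and stain for laminin. Tally carriers in the lumen, outside the lumen but within laminin, and beyond laminin. The parenchymal share is the last tally divided by the total. If the total is zero, leave the share undefined and state how much tissue you searched.

Do not interpret disappearance as delivery, because carriers may simply dissolve in the bloodstream. Early or live imaging can help distinguish the routes. Reserve any week-long arm for spheres, and treat its outcome as specific to them.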